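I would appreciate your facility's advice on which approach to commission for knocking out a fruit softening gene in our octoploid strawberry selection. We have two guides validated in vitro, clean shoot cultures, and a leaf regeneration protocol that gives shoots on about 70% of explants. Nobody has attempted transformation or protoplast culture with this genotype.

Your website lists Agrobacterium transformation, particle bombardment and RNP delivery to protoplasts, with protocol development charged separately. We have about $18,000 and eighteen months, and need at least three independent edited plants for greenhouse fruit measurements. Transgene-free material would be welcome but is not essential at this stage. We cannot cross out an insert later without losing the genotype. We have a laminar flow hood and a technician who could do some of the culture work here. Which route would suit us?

I would commission Agrobacterium transformation of leaf explants. It builds on your regeneration protocol and is the likeliest route to fit your budget, although the T-DNA will remain in these lines.

Start with a two to three month pilot, capped at roughly a quarter of the budget, covering a kill curve and a reporter test. Strawberry is sensitive to kanamycin, so test 10 to 50 mg/L. If you get stable transformed tissue, proceed with 300 to 500 explants and both guides in one construct, aiming for 15 to 20 independent lines. Your technician could handle multiplication, rooting and acclimatization to save money.

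Check first that the guides match all copies of the gene, since there may be eight alleles. Reserve about $2,000 for deep amplicon sequencing, as many lines will be partly edited or chimeric.

Expect genotyped plants at nine to twelve months. Fruit by eighteen is feasible but tight, especially if your selection needs short days or chilling. Grow unedited regenerants alongside as firmness controls.

Protoplast RNP delivery becomes worthwhile if transgene-free plants are essential later, but developing regeneration could consume your whole budget. I would use bombardment only if two Agrobacterium strains fail in the pilot.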